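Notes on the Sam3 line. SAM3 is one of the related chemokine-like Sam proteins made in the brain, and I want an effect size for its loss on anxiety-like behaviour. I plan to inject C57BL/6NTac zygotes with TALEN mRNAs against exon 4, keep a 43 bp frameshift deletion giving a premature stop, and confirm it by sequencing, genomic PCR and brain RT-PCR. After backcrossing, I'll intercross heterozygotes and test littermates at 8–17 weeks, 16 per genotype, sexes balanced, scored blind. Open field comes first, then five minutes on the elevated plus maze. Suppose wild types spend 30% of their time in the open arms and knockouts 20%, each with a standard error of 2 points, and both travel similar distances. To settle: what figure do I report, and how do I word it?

Consider what your knockout mouse experiences. It never has normal SAM3, so its developing brain has weeks to adjust, and decay of the frameshifted transcript could raise expression of related Sam genes. To hide much of the effect, those proteins would have to act in the right cells and substitute for SAM3. That is possible, but any such adjustment is part of lifelong loss, which is what you are measuring. It would matter only if you claimed to know the effect of acute removal in adults.

On test day, the mouse is carried in, handled and placed on the maze, having already met the open field. That history can shift open-arm time, but its littermates share it, and its genotype is unchanged by any wait. Similar distances also make sluggishness an unlikely explanation.

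Report the 10 percentage point difference, whose standard error is about 2.8. The implied standard deviation is 8 points, giving a Cohen's d of about 1.25. I would write: "Constitutive Sam3 knockout mice spent less time in the open arms than wild-type littermates (20% versus 30%; difference 10 percentage points, 95% CI approximately 4 to 16; n = 16 per genotype), with similar distance travelled, consistent with increased anxiety-like behaviour."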